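Dear colleague,

How far does a reagent's effect extend beyond its label? Immunologists put clodronate liposomes into the mouse abdominal cavity to eliminate resident macrophages. Even small doses escape into the circulation and wipe out most of the liver's macrophages, so an apparently local result may have a distant source.

Microbiologists use catalase to take the peroxide out of honey, and call the lost antibacterial activity peroxide's share. For reasons not yet settled, the enzyme can also protect bacteria from honey's methylglyoxal. Both groups risk entering two effects under one heading, which brings me to your proposal.

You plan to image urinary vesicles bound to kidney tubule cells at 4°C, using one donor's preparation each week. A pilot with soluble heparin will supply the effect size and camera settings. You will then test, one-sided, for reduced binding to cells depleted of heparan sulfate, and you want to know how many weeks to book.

Your whole schedule borrows its effect from a blocker, along with anything extra that blocker does. Heparin's extra reach is chemical, unlike the liposomes' travels: it binds partners that native heparan sulfate may leave alone. Its effect could lead you to book too few weeks, with a test that cannot recognize an increase.

An increase is a real possibility. Heparan sulfate can shield against attachment even when heparin blocks it, and fibroblast vesicles can bind fibroblasts twice as well or better after its removal from either surface. Experience elsewhere is mixed, so ask your kidney cells directly.

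Spend the first sessions on heparinase-digested and mock-treated pairs, with removal confirmed by staining. Set the camera on the digested cells, allowing for a fivefold rise. Pencil in five independent experiments, revise that number from the scatter of the pilot log ratios, and make the final test two-sided.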